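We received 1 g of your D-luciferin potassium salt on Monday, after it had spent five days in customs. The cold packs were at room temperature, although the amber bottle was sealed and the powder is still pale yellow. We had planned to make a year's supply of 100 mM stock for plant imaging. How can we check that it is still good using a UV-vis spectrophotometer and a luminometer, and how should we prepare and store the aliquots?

It is very likely fine, as the dry salt tolerates several days at room temperature when sealed and dark. Test a little before dissolving it all.

1. Let the bottle reach room temperature before opening, then dissolve 10 mg in 314 µL of water for 100 mM. It should be clear and yellow.
2. Dilute to 50 µM in phosphate buffer at pH 7 and scan from 250 to 450 nm. Expect a peak near 328 nm with an absorbance of roughly 0.9 in a 1 cm cuvette. This only detects gross degradation.
3. Compare it with a trusted lot in the luminometer, using luciferase with ATP and magnesium at about 10 µM and 500 µM luciferin. Triplicates agreeing within about 20% are reassuring. Alternatively, use a dozen matched reporter seedlings per lot at 1 mM.
4. If it passes, dissolve the rest at 31.8 mg/mL in sterile water (about 31 mL), working in dim light, and filter at 0.2 µm.
5. Freeze single-use aliquots in dark tubes at −80 °C. A 100 µL aliquot makes 2 mL at 5 mM.

With only a −20 °C freezer, make a few months' stock at a time and keep the remaining powder frozen with desiccant. If activity is clearly low, send us the lot number and results.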